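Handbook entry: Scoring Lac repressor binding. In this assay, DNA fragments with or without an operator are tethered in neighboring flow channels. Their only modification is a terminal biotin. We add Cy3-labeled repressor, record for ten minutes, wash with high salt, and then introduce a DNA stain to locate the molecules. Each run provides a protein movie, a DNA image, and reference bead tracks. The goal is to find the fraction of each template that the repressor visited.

Colocalized spots arise when labeled protein lingers on DNA or anything attached to it. A mapping dye can attract the protein's label and mimic binding, which is the reason for cutting such dyes off beforehand. Here the stain arrives after recording, so score normally.

1. Align the movie and DNA image using the beads, because washing can shift the field.
2. Count visits at DNA positions and at empty positions, because some protein sticks to the surface.
3. Compare the background-corrected fractions, because the operator-free template measures nonspecific DNA binding.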